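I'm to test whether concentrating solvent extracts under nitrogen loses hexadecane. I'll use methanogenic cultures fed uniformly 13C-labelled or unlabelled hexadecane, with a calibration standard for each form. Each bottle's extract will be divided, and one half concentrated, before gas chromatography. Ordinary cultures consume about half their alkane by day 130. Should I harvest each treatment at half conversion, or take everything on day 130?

Different detector responses to the two forms would be the usual concern, but each has its own standard.

What catches my eye is one treatment's timetable being imposed on another, which can make a latecomer look incapable. Methanogenic cultures can be many weeks slower on fully labelled hexadecane, for no known reason and despite the small ordinary isotope effect. In isotope probing, that means scant heavy DNA and poorly matched controls, so harvests should be matched by conversion.

But the harm requires a conclusion that depends on how far the cultures have got. Mine compares two halves of one extract. The labelled bottles may well lag, which would simply leave more hexadecane in both halves. I'll harvest everything on day 130, split each extract, and report the amount recovered after concentration as a fraction of that in its untreated half.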